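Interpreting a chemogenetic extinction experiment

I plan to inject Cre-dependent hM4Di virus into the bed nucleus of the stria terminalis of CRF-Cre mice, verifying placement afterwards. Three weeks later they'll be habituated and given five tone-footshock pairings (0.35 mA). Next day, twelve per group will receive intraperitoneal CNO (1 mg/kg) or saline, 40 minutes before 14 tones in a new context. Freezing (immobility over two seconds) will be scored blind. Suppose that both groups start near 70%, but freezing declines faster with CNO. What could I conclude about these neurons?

Freezing is scored as immobility, and some CNO is converted to clozapine, which can sedate. However, sedation would increase apparent freezing, whereas your CNO mice freeze less. Hyperactivity would push in the observed direction, but it is not expected at 1 mg/kg, and a general movement effect should already be evident in the first tones, 40 minutes after injection. Both groups start near 70% and separate only as the tones repeat, so altered mobility is an unlikely explanation.

Given correct placement and a reliable group-by-tone interaction, the result would support the conclusion that inhibiting CRF neurons in the bed nucleus of the stria terminalis speeds within-session extinction while leaving initial fear recall intact. Their activity would normally help sustain freezing as the tone repeats without shock.

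Giving CNO to mice with a control virus is the standard confirmation that the effect runs through hM4Di. A drug-free tone test the next day would let you extend the claim to lasting extinction memory.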